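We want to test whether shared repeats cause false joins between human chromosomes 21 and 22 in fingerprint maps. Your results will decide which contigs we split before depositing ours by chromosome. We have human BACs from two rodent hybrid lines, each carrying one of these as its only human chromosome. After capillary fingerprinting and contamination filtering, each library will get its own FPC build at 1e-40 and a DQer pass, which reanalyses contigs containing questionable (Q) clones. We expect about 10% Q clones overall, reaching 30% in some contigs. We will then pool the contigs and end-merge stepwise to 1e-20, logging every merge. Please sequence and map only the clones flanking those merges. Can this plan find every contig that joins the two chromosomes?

Let's see where a clone from 21 could first end up beside one from 22. The Q clones catch my eye, because 30% in a contig could signal misassembly (though labs have had mixed results on that link), and sequencing only merge points would miss errors buried in the initial builds. But each build contains just one human chromosome. However badly repeats scramble it, they can't join 21 to 22 when only one is present. The DQer also runs before pooling, so the same argument holds there.

What about chimeric BACs? Those form during cloning, and the two chromosomes come from separate lines. Rodent DNA is common to both libraries, so anything escaping the filter could bridge them, but only after pooling, when that join would be logged too.

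Then we relax to 1e-20, where shared repeats could well produce false joins. Could one hide in a chain of merges? Every starting contig belongs to one library, so any final contig containing both must have at least one junction where the libraries meet. You log every merge, so that junction is on our list, even if later merges bury it in the middle.

That leaves whether we could recognise it. Sequence won't place all flanking clones equally well. The short arms and pericentromeric regions of 21 and 22 are very similar, so the clones most likely to misjoin are also those most likely to map ambiguously. But we already know each clone's chromosome from its source library. That identifies a mixed junction, and the sequence then helps show whether shared repeats or rodent DNA explain it.

Errors within a chromosome could remain unseen, but they aren't the joins you're asking about. So yes, this plan can find every contig joining 21 and 22. Let's go ahead and sequence only the clones flanking the logged merges.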